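A screen designed for obvious positives misses subtle ones. After a transposon is excised from a fly gene, lines with normal-sized PCR products are usually dismissed. Yet such a line can lack detectable protein, possibly because of a small regulatory lesion far from the tested region.

Similarly, certain fragile immune cells from tumours carry proton currents so small that ordinary electrical leak distorts them. Acceptance limits suited to robust cells would probably exclude many sound recordings. Both screens demand something that real cases can lack.

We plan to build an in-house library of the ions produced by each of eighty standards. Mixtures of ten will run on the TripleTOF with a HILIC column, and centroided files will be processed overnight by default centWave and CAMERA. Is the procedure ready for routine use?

It also contains a pass mark that faint but real signals will miss. Here, centWave requires three scans at intensity 100, so library entries would be incomplete. On these files, that prefilter can remove most adducts and fragments while retaining most [M+H]+ ions. Every standard may seem present, yet CAMERA cannot assign masses to lone ions.

1. List co-eluting ions from raw spectra for several standards, including weak and early ones.
2. Start with `prefilter = c(0, 0)`.
3. Group with `groupFWHM`, and relax `groupCorr` if it splits known pairs.
4. Approve only settings that preserve the listed companions.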